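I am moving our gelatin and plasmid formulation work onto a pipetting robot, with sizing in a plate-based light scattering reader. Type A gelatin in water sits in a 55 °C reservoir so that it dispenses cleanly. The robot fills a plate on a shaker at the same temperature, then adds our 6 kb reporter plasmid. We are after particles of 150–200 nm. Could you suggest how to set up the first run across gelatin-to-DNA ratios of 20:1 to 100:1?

Program a cooling step before the DNA addition. Assembly at 55 °C gives roughly twice the diameter and much broader distributions, so you could reject ratios that would otherwise work. Dissolve the gelatin hot, then set the reservoir, shaker and plasmid stock to 37 °C. Confirm the liquid temperature in a spare well before adding an equal volume of 100 µg/mL DNA and mixing vigorously. The best temperature is uncertain for a new gelatin and mixer, so also run a plate at 23 °C and a few hand-vortexed controls.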